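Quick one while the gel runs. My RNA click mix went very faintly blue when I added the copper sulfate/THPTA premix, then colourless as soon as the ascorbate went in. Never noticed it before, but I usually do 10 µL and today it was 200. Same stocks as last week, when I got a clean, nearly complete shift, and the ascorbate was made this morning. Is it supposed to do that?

Yes, that's just what it should do. Copper(II) with THPTA is pale blue, and ascorbate reduces it to the colourless copper(I) complex that catalyses the click reaction. You can see it today because you're looking through more liquid, so I'd expect the same shift as last week.

For future 200 µL reactions:

- Keep the tube capped with little headspace, since oxygen gradually uses up the ascorbate.
- If the blue returns during incubation, add another dose of fresh ascorbate to regenerate the catalyst.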